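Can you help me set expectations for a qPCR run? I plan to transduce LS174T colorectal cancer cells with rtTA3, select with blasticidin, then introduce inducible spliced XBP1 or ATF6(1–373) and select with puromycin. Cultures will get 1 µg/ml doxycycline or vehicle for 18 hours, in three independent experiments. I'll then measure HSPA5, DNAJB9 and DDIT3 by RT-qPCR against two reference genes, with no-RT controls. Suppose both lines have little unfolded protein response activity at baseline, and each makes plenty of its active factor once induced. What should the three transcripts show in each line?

Both constructs are already active transcription factors, so neither needs ER stress to work, and 18 hours is enough for their targets to accumulate. ATF6 acts strongly at the ER stress elements in the HSPA5 and DDIT3 promoters, whereas spliced XBP1 favours DNAJB9. DDIT3 is best known as a PERK–ATF4 target, but a rise here wouldn't by itself show PERK activation.

Could doxycycline or the burden of protein production mimic these effects? Vehicle controls don't separate those out. However, neither factor enters the ER as a folding client, and 1 µg/ml doxycycline for 18 hours is unlikely to cause appreciable ER stress. Its mitochondrial effects might nudge DDIT3, but shouldn't produce strong, factor-specific chaperone induction. Treating your rtTA3-only cells would settle that if a small DDIT3 change mattered to you.

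In the XBP1 line, expect DNAJB9 to rise most, roughly five- to twentyfold, with smaller rises in HSPA5 and DDIT3, perhaps up to threefold. In the ATF6 line, expect strong HSPA5 induction, roughly five- to twentyfold, a clear severalfold rise in DDIT3, and a more modest rise in DNAJB9. Those sizes are rough estimates, so rely more on the pattern. Your plan should show it as it stands.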